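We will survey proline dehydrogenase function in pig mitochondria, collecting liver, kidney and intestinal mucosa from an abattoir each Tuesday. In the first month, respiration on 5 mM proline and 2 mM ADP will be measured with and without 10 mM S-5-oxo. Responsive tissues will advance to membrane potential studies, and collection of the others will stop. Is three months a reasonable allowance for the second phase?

That depends on how many tissues advance, and the proposal lets a single compound decide. A screen of this sort rejects two kinds of sample without distinguishing them: those in which the target contributes nothing, and those in which the probe is ineffective. Once collection stops, the second kind has no chance of being recognized.

Kidney is the tissue I would most fear losing. In mice, 10 mM S-5-oxo slows proline-driven respiration in liver mitochondria and leaves it virtually intact in kidney. With no known mechanism, we cannot say whether pigs follow suit. If they do, you would budget for too few tissues and discard one with a working enzyme.

Tetrahydro-2-furoic acid (THFA) inhibits in both mouse organs, which shows that insensitivity to S-5-oxo is insufficient grounds for dismissing proline dehydrogenase. Please devote the first month to THFA at 2, 5 and 10 mM, with proline unchanged at 5 mM. THFA also needs validating in pig, so pair each titration with a direct enzyme assay in alamethicin-permeabilized mitochondria at matched doses. Where activity is present but uninhibited, mark the tissue unresolved and continue collecting it. Schedule the second phase for all three tissues until those assays justify dropping any.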